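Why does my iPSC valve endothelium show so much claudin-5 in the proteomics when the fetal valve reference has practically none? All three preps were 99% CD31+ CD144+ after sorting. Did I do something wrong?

Probably not. My best bet is that your preps include vascular endothelium, which is rich in claudin-5 (CLDN5) and arises even in valve protocols. CD31 and CD144 mark both vascular and valve cells, so 99% purity doesn't establish valve identity.

The comparison may also exaggerate the gap. Whole fetal valve is mostly interstitial cells and matrix, and claudin-5 is a small membrane protein that proteomics easily misses. Check CD31 and VE-cadherin in the reference first. If they are also scarce, dilution or extraction could explain it. If the reference is RNA, compare it with your own RNA instead.

Then stain for claudin-5, VE-cadherin and NFATC1. Separate claudin-5-bright patches lacking nuclear NFATC1 suggest a mixed population. If so, sort live CD144+ LEPR+ CLDN5− cells, and revisit induction if they are scarce. LEPR marks both valve and chamber endocardium, whereas sorting on NPR3 would lose valve cells. Use antibodies against extracellular epitopes, with fluorescence-minus-one and vascular positive controls. This sort isn't widely validated, so check by qPCR that it enriches ADGRG6 (endocardial) and depletes PDGFB (vascular).

Uniform staining with good valve markers suggests immaturity or adaptation to static culture with VEGF. In that case, try reducing VEGF to 5 to 10 ng/mL for several days and harvesting at an earlier passage. Keep confluence matched, because claudin-5 rises as junctions mature.

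If the culture isn't mixed and NFATC1, GATA4 and your functional readout, such as mesenchymal transition in response to TGF beta, hold up, note the difference and carry on. It then matters most if you are studying barrier function.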